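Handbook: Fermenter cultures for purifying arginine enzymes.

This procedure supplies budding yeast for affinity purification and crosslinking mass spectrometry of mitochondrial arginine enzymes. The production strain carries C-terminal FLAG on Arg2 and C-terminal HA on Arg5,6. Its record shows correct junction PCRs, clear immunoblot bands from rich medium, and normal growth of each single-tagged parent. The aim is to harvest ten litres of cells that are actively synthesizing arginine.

1. Treat the strain as arginine-requiring until tested. Tags tolerated singly on these proteins can disable the pathway together. Precursor cleavage should spare the kinase that contacts Arg2, but this does not protect the pair, so never approve a design from known contacts.

2. Collect untagged, single-tagged and independent double-tagged isolates for each genotype. Approval does not transfer, because mutations can change which pair fails.

3. Wash the cells and plate tenfold dilution spots, beginning near OD 0.5, on rich, minimal and 1 mM arginine-supplemented minimal agar. A requirement unique to the doubles implicates the combination. Existing evidence comes from plates in one background, and your epitopes may behave differently.

4. Grow a small minimal culture and calculate doublings as log2(final OD / starting OD). Redilute it and confirm continued growth, because stored nutrients might support one or two doublings.

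5. If growth fails, purify from separate single-tagged strains, or redesign a tag and retest. Do not rescue the fermenter with arginine, which represses and inhibits its own synthesis while leaving the defect intact.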